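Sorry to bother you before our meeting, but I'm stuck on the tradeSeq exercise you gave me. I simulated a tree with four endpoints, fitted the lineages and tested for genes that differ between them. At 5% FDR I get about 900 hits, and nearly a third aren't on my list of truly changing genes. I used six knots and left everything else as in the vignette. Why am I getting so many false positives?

My best bet is that the fitted lineages don't quite match the simulated ones. tradeSeq treats pseudotime and lineage weights as known, so misassigned cells or differently stretched lineages can become significant differences. First, though, check that your truth list matches the test, because that's the quickest thing to fix.

- The test may be answering a different question. diffEndTest compares endpoints, patternTest compares whole profiles, and associationTest asks about change along a lineage. Your truth list should match, including changes inherited from upstream branches. In Splatter, a path's DE factors are relative to its starting point, so that's easy to miss.
- The trajectory may be wrong. Refit with the true pseudotime and lineage assignments, sharing trunk cells among their descendant lineages. If the excess disappears, check the root, clustering and endpoints, and supply start.clus and end.clus if you're using Slingshot. If the wrong branches still join, colour cells by true branch and try more dimensions: Splatter paths can fold back near earlier ones and need resimulating, though that's mainly a problem in bigger trees. Inferring the trajectory from the same counts you test also makes p-values optimistic.
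- Normalisation may be creating small shifts. Strong changes in some genes alter the relative abundance of the rest. If the false hits mostly move slightly in the same direction, try offsets based on known null genes. Testing against a threshold, such as l2fc = log2(1.5), also helps, though it changes the hypothesis.
- The curves may be poorly constrained at sparse tips. Remove genes detected in very few cells and check convergence. Six knots is reasonable, so I'd only run evaluateK over 3 to 10 if the fits look wrong.

Start by plotting ten false hits with plotSmoothers, then do the refit with the true trajectory, using a subset of genes for speed. Check that you selected hits after p.adjust(pvalue, "BH"), since tradeSeq returns raw p-values.

If the excess persists, look at the null genes' p-value histogram, which should be roughly flat, and report observed FDR against sensitivity. Bring that and the plots to our meeting, even if it's unresolved. It's no bother at all.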